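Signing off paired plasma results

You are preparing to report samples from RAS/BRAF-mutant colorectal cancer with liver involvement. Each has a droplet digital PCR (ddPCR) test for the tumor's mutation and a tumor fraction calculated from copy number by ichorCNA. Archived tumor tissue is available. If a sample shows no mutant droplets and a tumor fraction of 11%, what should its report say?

Do not cap the result at ddPCR's detection limit. In these cancers, some negative samples exceed 5% by ichorCNA, far more than that limit predicts. Overlooked tumor DNA is the likeliest explanation, although background remains possible, especially near 5%.

Locate the background first, because low-burden scores settle around 5% in some datasets and drop below 3% in many others. Process known low-burden patient plasma with a few healthy samples that are not in your normalization panel. Graph ichorCNA against positive ddPCR allele fractions, concentrating on those under 5%. A flat stretch marks values you cannot quantify. A continuing decline means no 5% floor applies. Even zero does not exclude tumor DNA.

If 11% stands well clear of your floor, calculate exp(−300 × nanograms assayed × expected allele fraction), the chance of loading no mutant copies. Use 0.055 for a diploid heterozygous mutation, and rerun with more DNA if the chance is appreciable.

Then seek the archived tumor's copy number pattern or another of its mutations in the plasma. Sign off a match as a supported ddPCR miss, and anything else as unresolved.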